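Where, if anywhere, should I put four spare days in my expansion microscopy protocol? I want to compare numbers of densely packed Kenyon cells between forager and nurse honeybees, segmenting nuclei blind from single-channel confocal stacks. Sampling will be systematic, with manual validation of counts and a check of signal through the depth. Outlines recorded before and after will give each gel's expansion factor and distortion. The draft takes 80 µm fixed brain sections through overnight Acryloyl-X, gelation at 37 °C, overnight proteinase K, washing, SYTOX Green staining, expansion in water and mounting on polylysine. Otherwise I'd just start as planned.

Anchoring with Acryloyl-X followed by proteinase K digestion was developed for fixed cells and soft brain slices. It succeeds when reagents penetrate the specimen and digestion leaves nothing stiff enough to resist swelling. Insect preparations can violate the second condition because cuticle contains chitin, which proteinase K does not digest, and that would be the obvious reason to spend several days on additional enzyme treatment.

These specimens, however, are brain sections. The Kenyon cell bodies lie in soft tissue around and within the mushroom body calyces, with no exoskeleton holding them together. Tracheae contribute a little chitin, but are unlikely to constrain whole clusters, and substantial deformation would appear in the outlines already being recorded. A thickness of 80 µm is also within the ordinary range for overnight anchoring and digestion, so longer incubations promise little.

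Loss of label during digestion is not a concern, because SYTOX Green is applied afterwards. Its target, genomic DNA, is long enough to remain largely entangled in the gel. Some dye may be lost in water, and a fourfold expansion produces a specimen about 320 µm deep, so dimming in deeper planes is possible. The planned check of signal through the depth addresses exactly that, while polylysine limits drift during acquisition.

Dense packing could cause neighbouring nuclei to be merged, but fourfold expansion should make nuclei that are already several micrometres wide much easier to separate, and manual validation will measure the remaining error. A second round of expansion would add handling and dilute the signal for resolution that counting does not need. Differences in swelling between foragers and nurses could distort density estimates, but each gel has its own measured expansion factor. Systematic sampling and blind segmentation cover the main opportunities for observer bias.

No step shows a weakness that four more days would remedy. The protocol should start as drafted, with the spare days left out of it.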